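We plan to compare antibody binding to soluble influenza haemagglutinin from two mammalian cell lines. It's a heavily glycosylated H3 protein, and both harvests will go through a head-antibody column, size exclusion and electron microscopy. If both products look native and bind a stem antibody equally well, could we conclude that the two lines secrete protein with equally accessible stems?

Best answer: You would be describing whole harvests from the parts that pass an entry test. Whatever fails that test goes unmeasured, and it may be just what matters. Bacteria making a fluorinated sugar phosphate, for example, look unproductive if you analyse only the cells, because most of the product is in the discarded medium.

Your equivalent of that medium is the flow-through. The column could pick similar molecules out of quite different harvests, making the lines seem more alike than they are.

Capturing by the head doesn't ensure a fair sample of stems. In one HIV-1 Env trimer, selection at the apex with PGT145 reduces binding at the distant CD4 and V3-glycan sites despite a native appearance, probably because it favours certain glycan patterns. Whether your protein behaves similarly needs checking. Measure column recovery for each line, and if it is nearly complete, your reading is reasonable. Otherwise, split each harvest between that column and a less selective purification, keep size exclusion identical, and compare stem Fabs bound per trimer at matched capture levels.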